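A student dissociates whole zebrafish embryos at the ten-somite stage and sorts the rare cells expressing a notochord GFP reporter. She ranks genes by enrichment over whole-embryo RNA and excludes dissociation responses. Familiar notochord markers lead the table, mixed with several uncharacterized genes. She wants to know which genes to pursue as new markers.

1. What would a hasty rejection of her top genes get wrong? It would assume digestive contamination. That arises in older larvae, where co-sorted pancreatic cells carry enzyme transcripts abundant and exclusive enough to outrank real markers.

2. Which fact settles the matter here? Ten-somite embryos have no differentiated digestive organs, so that source is absent. The leading positions of known notochord markers agree with this.

3. How should she proceed? She should take the uncharacterized genes from the top and confirm them by routine in situ hybridization.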